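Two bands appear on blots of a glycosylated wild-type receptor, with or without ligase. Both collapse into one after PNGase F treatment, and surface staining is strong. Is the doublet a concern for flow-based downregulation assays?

No, this is normal for a glycosylated receptor. Collapse to one band after PNGase F shows that the two species differ in their N-linked glycans. Usually, the lower band is the immature, high-mannose form in the ER, and the upper is the mature form that has passed through the Golgi. Flow on intact cells measures only surface receptor, and your strong staining shows that plenty gets there.

Go ahead with the usual setup:

1. Stain live, unpermeabilized cells on ice for about 30 minutes to limit internalization. Include a viability dye, since leaky cells expose the internal pool.
2. Gate on ligase-expressing cells and compare median fluorescence with an empty vector or inactive ligase control, subtracting the background from receptor-negative cells.
3. If you test mutants, normalize each to its own level without ligase. One with only the lower band and weak staining is probably retained in the ER, which makes apparent resistance hard to interpret.

If you want to assign the bands for a figure, Endo H should shift the immature form while largely sparing the mature one. Quantify them separately on any accompanying blots, because a ligase acting at the surface may deplete mainly the upper band, and summing the two would understate its effect.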